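Transfection is meant to make cells express a chosen gene. Primary blood vessel cells often do so poorly, probably because they recognise the incoming DNA as foreign and launch a defence that suppresses its expression. The delivery works against itself.

Ribosome-stalling drugs are meant to preserve associations for measurement. Strong or prolonged treatment can instead reduce a regulatory protein's association with ribosomes, probably by making the cell halt translation initiation. In both cases, the cell answers the procedure before we collect our data.

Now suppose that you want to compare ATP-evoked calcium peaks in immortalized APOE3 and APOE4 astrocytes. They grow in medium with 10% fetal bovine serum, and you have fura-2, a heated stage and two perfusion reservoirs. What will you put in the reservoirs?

You are choosing a live cell's surroundings, and any change may provoke a response. Plain saline would act as the DNA or drug does, with the APOE3 peak as the altered readout. It would rise, and you would call the genotypes alike.

Specifically, 2-5 minutes without serum takes APOE3 up to APOE4 levels and wipes out a roughly 2.5-fold difference, probably because lipoproteins are missing. You need no inhibitor, and the change is too fast for you to rely on working quickly. Fill both reservoirs with Krebs-HEPES containing 10% serum, adding 100 µM ATP to one. Rest loaded cells in the ATP-free solution for 20-30 minutes, and reserve lipid withdrawal for separate coverslips.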